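A biochemist rebuilding DNA mismatch repair would assume that the polymerase's background activity persists as other proteins are added. Yet it nearly vanishes once the mismatch sensor outnumbers the clamp that holds the polymerase on DNA, possibly because both need that clamp. A useful addition can deprive a component that was already working.

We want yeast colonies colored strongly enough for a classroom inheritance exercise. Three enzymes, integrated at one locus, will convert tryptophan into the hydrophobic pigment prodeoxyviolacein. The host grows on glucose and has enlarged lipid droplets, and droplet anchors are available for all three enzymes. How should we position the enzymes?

Any enzymes anchored together would also depend on one finite resource.

| Repair reaction | Yeast |
|---|---|
| Clamp | Droplet surface |
| Polymerase | Most useful anchored enzyme |
| Added sensor | Further anchored enzymes |
| Lost background | Paler colonies |

Anchored proteins appear to compete for surface, so several can yield much less than the best one alone. Begin with one anchor per strain, on the enzyme with the most hydrophobic substrate, usually the last. Build it facing inward and facing the cytosol, and compare both with the parent and with the first enzyme anchored facing the cytosol. Combine only fusions that help. Labs differ on whether co-anchoring costs yield, so measure each combination's pigment against the best single fusion.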